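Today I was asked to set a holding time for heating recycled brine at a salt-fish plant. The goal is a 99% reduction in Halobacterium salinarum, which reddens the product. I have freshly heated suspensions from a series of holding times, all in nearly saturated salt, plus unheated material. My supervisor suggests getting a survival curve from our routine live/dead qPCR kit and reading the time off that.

My answer depends on the bottom of that curve. In brine, propidium monoazide (PMA) can leave a few percent of dead cells looking alive. I could mistake that floor for heat resistance and recommend needless heating.

I need over 10 cycles of dead-cell suppression, which takes both S-layer disaggregation and a long target. Skipping EDTA would leave around 6, and a short amplicon around 3.

So I will move pellets into 2 M NaCl, 25 mM KCl and 15% sucrose, where live cells hold together, and add 5 mM EDTA for 10 minutes. Once unheated rods turn spherical, I will split each sample and give one half 50 µM PMA. Both halves get 10 dark minutes, 40 minutes at 470 nm on ice, lysis in water and a 580 bp qPCR.

Taking ΔCt as dyed minus undyed Ct, I will plot 2^−(ΔCt − unheated ΔCt) and find where it crosses 0.01. Unheated ΔCt should stay near zero.

This approach rests on one strain, and heated survivors may be fragile, so I will confirm the time by plating aliquots taken before the buffer change.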